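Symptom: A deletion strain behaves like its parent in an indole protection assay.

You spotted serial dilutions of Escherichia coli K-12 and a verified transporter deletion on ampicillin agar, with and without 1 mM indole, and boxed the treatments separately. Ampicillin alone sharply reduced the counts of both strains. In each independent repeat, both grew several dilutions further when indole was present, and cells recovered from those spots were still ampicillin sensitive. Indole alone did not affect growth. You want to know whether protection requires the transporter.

Diagnosis: The assay is working, and the transporter is not required under these conditions.

A single indole concentration causes trouble when a mutant appears unprotected. Mutations can move the effective concentration up or down, so a negative result calls for a range of indole doses at an antibiotic dose suited to that strain. Your deletion, however, is already protected at 1 mM. Nothing found at another concentration could undo that observation, so you need no further plates.

Action: Finish the usual analysis with the counts you have.

1. For each strain, divide the viable count on ampicillin plus indole by the count on indole alone.
2. Divide the count on ampicillin alone by the count with neither compound.
3. Subtract the log10 of the second fraction from the log10 of the first, and report this protection score with its variation across repeats.

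Write that indole protects against ampicillin in the absence of the transporter. Avoid claiming that the transporter plays no part, since a dispensable gene can still contribute.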